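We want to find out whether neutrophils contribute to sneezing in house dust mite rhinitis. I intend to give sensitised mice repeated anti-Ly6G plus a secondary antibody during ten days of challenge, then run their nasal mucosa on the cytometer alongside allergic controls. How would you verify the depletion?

Measure Siglec-F+ and Siglec-F− neutrophils individually, as a total could mask survivors. During a first pertussis infection in female C57BL/6 mice, this treatment reduces nasal Siglec-F− cells less dependably than Siglec-F+ cells. Findings vary between labs and aren't established for allergy, so check your model.

Keep Siglec-F out of the eosinophil dump channel. Stain Ly6G after permeabilisation, because injected antibody blocks surface detection. Split CD11b+ Ly6G+ cells by Siglec-F and compare each absolute count with same-day allergic controls given isotype plus secondary. If either subset persists, keep it among your candidate causes of sneezing.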